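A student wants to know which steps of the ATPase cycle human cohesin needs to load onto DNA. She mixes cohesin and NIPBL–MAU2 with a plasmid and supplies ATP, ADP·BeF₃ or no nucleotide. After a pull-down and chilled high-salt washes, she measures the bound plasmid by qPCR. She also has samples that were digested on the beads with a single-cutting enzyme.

1. Why can't these measurements establish completed loading?

Before hydrolysis, cohesin and loader can already encircle DNA in an intermediate that also withstands cold salt and releases linearized DNA.

2. What should she add?

She should incubate washed beads in nucleotide-free 500–750 mM NaCl at 32°C for 60 minutes, rewash, and compare retained DNA per input with the no-nucleotide value. The intermediate should dissociate while loaded rings persist.

3. Will those settings suit human proteins?

They were established with fission yeast, so she should find a duration where analog retention levels off and ATP retention remains.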